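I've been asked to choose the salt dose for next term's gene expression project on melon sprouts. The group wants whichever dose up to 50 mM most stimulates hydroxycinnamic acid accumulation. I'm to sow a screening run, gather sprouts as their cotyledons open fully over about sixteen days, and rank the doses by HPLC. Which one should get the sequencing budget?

My ranking could reward a dose just for delaying sprouts. Even unsalted, late melon sprouts carry around four times the hydroxycinnamic acids of early ones at the same stage, and salt can make more of them late. We might end up sequencing in search of an induction that never occurred.

I'll assay each tray's first and second picks individually, log their shares and dates, and model dose, cohort and their interaction, allowing for shared trays. That precaution hasn't been benchmarked against mixing the picks. I'll nominate a dose and a cohort together, based on the rise over that cohort's own control.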